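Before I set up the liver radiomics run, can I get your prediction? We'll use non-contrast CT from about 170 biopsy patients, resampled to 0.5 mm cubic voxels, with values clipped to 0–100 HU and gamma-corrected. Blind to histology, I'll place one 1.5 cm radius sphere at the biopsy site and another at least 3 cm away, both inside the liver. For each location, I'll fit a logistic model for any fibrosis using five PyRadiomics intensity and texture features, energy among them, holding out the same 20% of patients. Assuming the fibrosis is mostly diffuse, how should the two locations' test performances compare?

My first question is what differs between the spheres besides location. Energy grows with voxel count, so I might worry about the models learning region size. But every sphere has the same radius and voxel spacing, giving about 14 mL, or roughly 113,000 voxels. Clipping caps values without removing voxels, and boundary rounding is tiny. Volume really does cancel, leaving energy to reflect intensity.

Next I wonder whether the biopsy sphere has an advantage because it matches the tissue that supplied the label. That would require fibrosis to differ often over a few centimetres. With mostly diffuse disease, both spheres sample much the same state, and errors in the biopsy label affect both models.

Local vessels, rib artefacts and noise won't cancel exactly, although each pair shares its patient, scan and preprocessing. To separate the models, these would have to affect one location systematically, which seems unlikely to be a large effect if both spheres sit in comparable parenchyma.

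I therefore expect similar test performance at the two locations, with no consistent advantage at the biopsy site. With only about 34 test patients, an AUC gap of roughly 0.1 in either direction could easily be chance.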